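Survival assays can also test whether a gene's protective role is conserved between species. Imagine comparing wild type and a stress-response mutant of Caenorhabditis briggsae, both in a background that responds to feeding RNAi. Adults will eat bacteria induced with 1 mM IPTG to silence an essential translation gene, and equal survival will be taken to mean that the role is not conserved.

That inference needs a second dose. In C. elegans, gcn-2 mutants on rrt-1 RNAi die about as early as wild type at 1 mM IPTG, but roughly 10% earlier than wild type at 0.25 mM. Strong induction might conceal sensitivity in C. briggsae too. Induce liquid RNAi and empty-vector cultures at both concentrations before seeding, and run both genotypes together, with about 100 adults per group over several plates. Compare the genotypes relative to their own controls. Judge conservation only after this comparison, choosing 0.25 mM if it repeatedly separates them better.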